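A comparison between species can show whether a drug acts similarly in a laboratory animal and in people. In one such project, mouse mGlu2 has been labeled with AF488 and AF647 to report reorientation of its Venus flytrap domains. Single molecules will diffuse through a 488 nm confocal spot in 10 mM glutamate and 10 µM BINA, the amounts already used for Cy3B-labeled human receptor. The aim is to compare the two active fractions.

The important detail is that BINA will now be illuminated at 488 nm, where it raises the fluorescent background. The 10 µM that suits green excitation can then obscure bursts and lower apparent FRET, mimicking a species difference. Use 1 µM with AF488. Alongside saturating glutamate, that dose is reported to leave bursts distinct while fully reorienting mGlu2.

Because the evidence is qualitative and comes from one setup, inspect receptor-free buffer with and without BINA. Also verify on a green-excited mouse reorientation sensor that 1 and 10 µM produce matching active populations.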